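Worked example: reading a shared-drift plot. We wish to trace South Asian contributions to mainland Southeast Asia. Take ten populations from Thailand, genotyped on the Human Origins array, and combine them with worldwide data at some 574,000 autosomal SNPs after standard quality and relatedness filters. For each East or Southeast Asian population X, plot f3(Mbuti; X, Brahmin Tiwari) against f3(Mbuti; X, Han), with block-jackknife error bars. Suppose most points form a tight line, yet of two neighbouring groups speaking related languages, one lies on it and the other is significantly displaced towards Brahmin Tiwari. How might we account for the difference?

The displaced group most likely received South Asian admixture that its neighbour largely lacks. Each statistic measures drift shared with a reference, so populations differing mainly in their degree of East Asian affinity fall along one line. South Asian ancestry raises sharing with Brahmin Tiwari relative to Han, moving a group off it.

Could the chosen references create the displacement? Drift private to either contributes nothing, because X does not share it, and their general ancestry affects the whole trend. Separating these neighbours requires a real difference in their ancestry, for which South Asian contact is the natural regional explanation. Related languages need not imply identical histories, although the plot neither dates the admixture nor identifies Brahmins as its source.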